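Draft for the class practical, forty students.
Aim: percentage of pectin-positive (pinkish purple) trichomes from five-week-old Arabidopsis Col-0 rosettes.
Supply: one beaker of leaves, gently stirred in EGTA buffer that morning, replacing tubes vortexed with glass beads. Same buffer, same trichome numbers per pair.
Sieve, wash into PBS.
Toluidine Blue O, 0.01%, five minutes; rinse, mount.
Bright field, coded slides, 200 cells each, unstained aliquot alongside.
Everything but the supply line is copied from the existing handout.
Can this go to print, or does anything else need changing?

Each pair will receive as many trichomes as before, but will a stirred trichome stain like one battered by glass beads? Toluidine Blue has to reach the wall to turn pectin pinkish purple, and a mature trichome is covered by a cuticle that largely excludes aqueous dye. Five minutes at 0.01% is a mild exposure, likely to colour the wall mainly where that barrier is broken.

The beads may therefore have been doing two jobs, detaching the cells and abrading their surfaces. Gentle stirring should leave more cuticle intact, so dye might enter at the exposed base while the stalk and branches stay pale. Students would then score cells as negative although their walls contain plenty of pectin, and the percentage would mostly reflect surface damage.

Could the buffer make up for this? EGTA loosens pectin by binding calcium, but it does not dissolve wax or cutin. A longer soak might extract some pectin, although with the same buffer that is a smaller concern than losing the abrasion. Plant age and genotype are unchanged, and a common beaker should, if anything, reduce differences between pairs.

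Would the class notice the problem? Coded slides prevent biased scoring, and counting 200 cells limits sampling error, but neither distinguishes absent pectin from inaccessible pectin. The unstained aliquot would simply resemble the false negatives. Forty students could agree closely on a misleading number.

I cannot say how far staining would fall, but the risk bears directly on the only quantity being measured. Keeping the beaker would mean establishing that the dye gets in, and perhaps developing a permeabilisation step, whereas the preparation that belongs with this staining schedule is already available.

Change the supply line back to tubes vortexed with glass beads, have the trichomes prepared that way on the morning, and print the rest as it stands.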